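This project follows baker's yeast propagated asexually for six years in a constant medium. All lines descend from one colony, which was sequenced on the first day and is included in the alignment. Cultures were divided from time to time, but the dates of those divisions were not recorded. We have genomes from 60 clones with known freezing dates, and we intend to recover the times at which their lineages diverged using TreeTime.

Rooting needs special care when the root is unknown. TreeTime would then choose it by root-to-tip regression, which ignores shared ancestry and can misplace it, and we would prefer to estimate it within the dating fit. Here the sequenced founder is the ancestor of every clone, so the root is known. Given the correct root, TreeTime can be expected to pass diagnostics about as often as BactDating, treedater or LSD. We will therefore use it as intended.

We will build a maximum likelihood tree, root it at the founder, and enter the first day as the founder's date. TreeTime will be run under a strict clock with `--keep-root`. A plot of distance from the founder against freezing date will show the strength of the temporal signal.

As for any dated tree, we will check that substitution counts agree with fitted durations. Should they disagree, we will examine the most extreme branches and consider whether some lines changed mutation rate. Divergence times will be reported with their uncertainty.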